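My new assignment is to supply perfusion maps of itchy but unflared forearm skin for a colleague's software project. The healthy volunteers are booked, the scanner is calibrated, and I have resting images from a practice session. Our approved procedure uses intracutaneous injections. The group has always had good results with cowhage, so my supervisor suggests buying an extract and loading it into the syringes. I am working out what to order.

Our good experience with cowhage presumably came from spicules, and it will not carry over. Injecting it enlarges the vasodilated area about tenfold, seemingly by recruiting deeper mechano-insensitive C-fibres. I would be handing over flare images.

Instead I will order β-alanine and BAM8-22, for 50 µL injections at 8.9 mg/mL and 0.04 mg/mL respectively, once they are approved. Kept that dilute, BAM8-22 may leave a little red spot but should not flare widely. With so little published evidence, I will check both against vehicle and histamine before labelling anything.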